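A branched microglial cell can sit in the middle of a stained rat brain culture and never be counted. The lectin IB4, which lights up its round neighbours, may barely lift it above background. A culture rich in branched cells therefore seems to have few microglia.

Papillomavirus testing has a similar blind spot. A short PCR target reveals integration into human DNA only if the viral genome is disrupted within that target, and disruptions elsewhere pass unnoticed. With either method, a difference in kind can pose as a difference in amount, which brings me to your proposal.

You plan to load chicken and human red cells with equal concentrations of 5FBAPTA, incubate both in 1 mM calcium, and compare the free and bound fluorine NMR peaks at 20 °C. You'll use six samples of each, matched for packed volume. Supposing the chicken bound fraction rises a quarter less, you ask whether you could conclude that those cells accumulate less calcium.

You would be comparing totals through just one of their forms. Your round cell, or conveniently placed break, is the complex at 5.8 ppm. Human cells also contain a calcium-bearing form, probably bound to hemoglobin, that goes unseen at 20 °C and holds perhaps a third of the chelated calcium. Your human value will thus be low. I suspect the chicken value will be too, and a larger hidden share could explain your whole difference.

Please wash both sets in calcium-free saline, freeze and thaw them, and acquire relaxed spectra at 37 °C. Fit the broad peak near 7.3 ppm separately for each species, checking that it grows when an ionophore admits calcium. Then count it as bound, and claim lower uptake only if the difference survives with all three peaks included.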